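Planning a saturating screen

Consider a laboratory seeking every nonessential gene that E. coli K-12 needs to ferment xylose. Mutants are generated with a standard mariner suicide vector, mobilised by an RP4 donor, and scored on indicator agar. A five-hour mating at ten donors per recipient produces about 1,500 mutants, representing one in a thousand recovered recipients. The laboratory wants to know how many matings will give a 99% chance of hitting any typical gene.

For a gene containing a fraction f of usable insertion sites, the required number of independent mutants is N = ln(0.01)/ln(1 − f). With f = 1/4,000, this is about 18,400. Dividing by yield gives the number of matings, but the present yield may be needlessly low.

Standard vectors lack entry exclusion, allowing excess donors to kill recipients through repeated conjugation. Frequencies among survivors do not reveal this loss. To limit it, insert RP4 trbK into the transposon with a promoter and ribosome-binding site active in the recipient, and ensure that the DNA escapes restriction and CRISPR defences. The gene persists and may influence fitness or later crosses. Backbone placement avoids this, but its protection is unproven and needs a direct comparison.

Test protected and unprotected vectors in triplicate at 1:1, 10:1 and any other planned ratio, with recipient input and time fixed. After counterselecting donors, measure mutant numbers and survival relative to recipients incubated alone. Take the condition with the most mutants, tune transposase expression, and divide N by the unique insertions obtained per mating.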